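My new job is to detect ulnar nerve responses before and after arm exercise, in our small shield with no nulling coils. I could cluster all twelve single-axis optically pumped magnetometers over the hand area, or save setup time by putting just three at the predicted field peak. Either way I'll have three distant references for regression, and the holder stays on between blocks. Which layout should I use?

Repositioning error would be the standard objection, but the holder never comes off.

What strikes me is that the smaller layout aims purely at catching the biggest signal. A large reading is of little use on top of a larger disturbance. Extra measurements let me subtract what they have in common, and even a subtraction that eats into the response helps if the disturbance falls further.

My disturbance is the ambient field left after regression. Removing its uniform part by first-order homogeneous field correction uses three spatial dimensions. Twelve sensors would leave nine, whereas three differently oriented sensors would leave none. I'd be stuck with tall, noisy traces and might miss an exercise effect.

I'll take twelve and include the correction provisionally. With median nerve stimulation it can halve sensor amplitudes while improving signal-to-noise ratio and localisation, though I must confirm that for the ulnar nerve. On pilot trials I'll discard bad channels, regress, and project both data and lead field. I'll compare baseline-subtracted peak over baseline standard deviation with and without correction, and adopt it for both blocks if that ratio improves across people and the source remains plausible.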